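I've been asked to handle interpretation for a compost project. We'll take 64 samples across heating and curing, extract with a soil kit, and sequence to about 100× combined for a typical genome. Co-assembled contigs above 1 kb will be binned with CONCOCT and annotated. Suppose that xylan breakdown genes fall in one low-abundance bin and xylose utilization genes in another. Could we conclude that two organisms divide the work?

That claim would depend on a boundary drawn through many faint signals. Where each signal amounts to a handful of counts, two pieces of one thing can look unrelated through sampling alone. Transformations that behave well on plentiful data can make matters worse at the bottom of the scale.

We'll average roughly 1.6× per sample, and these organisms would be below that. With pseudocounts added and logs taken, CONCOCT could carve one genome into two clusters. I'd then be describing cooperation between two halves of the same bacterium. I don't know that compost will suffer this, and the evidence from other labs points both ways, but the bins alone wouldn't establish a partnership.

Since dividing fixed depth among many samples can degrade coverage-based bins, I'll also fit a multinomial mixture, for which extra samples tend to help. I'll give MetaGen the raw counts from all 64 libraries and choose the cluster number by BIC. A simulated compost community at our depth should reveal how often each method splits known genomes. Then I'll inspect the real bins. Two well-recovered organisms should each have a nearly full set of single-copy genes. If ours have complementary partial sets, agree in taxonomy and merge under the count model, I'll treat them as probably one genome.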